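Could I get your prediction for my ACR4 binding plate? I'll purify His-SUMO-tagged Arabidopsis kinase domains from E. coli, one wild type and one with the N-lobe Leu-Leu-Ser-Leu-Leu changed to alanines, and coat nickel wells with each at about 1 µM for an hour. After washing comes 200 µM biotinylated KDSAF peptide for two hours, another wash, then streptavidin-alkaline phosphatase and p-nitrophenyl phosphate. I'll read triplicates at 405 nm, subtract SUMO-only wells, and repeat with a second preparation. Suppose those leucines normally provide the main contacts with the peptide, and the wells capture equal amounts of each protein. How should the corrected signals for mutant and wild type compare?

With equal protein captured, the comparison depends on how much peptide each well retains. Alanines remove most of the hydrophobic surface that you assume provides the main contacts, so the mutant should hold less.

Five consecutive substitutions could also disturb the N-lobe fold. That is plausible, but it would usually reduce binding too. To erase or reverse the difference, misfolded protein would have to retain as much peptide nonspecifically as the intact site does specifically, which seems unlikely for a short, charged sequence like KDSAF. Folding matters more if you later use the result to prove where the peptide binds, when a thermal melt or circular dichroism comparison would help.

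A short peptide can also dissociate during washing and detection. Losing nearly all of it would flatten both signals, but 200 µM favours initial occupancy, streptavidin can bridge neighbouring peptides, and phosphatase amplifies a small retained fraction. Keep washes brief and equally timed, and confirm that wild type clears the SUMO-only background.

I expect the mutant's corrected absorbance at 405 nm to be clearly lower than wild type in both preparations, possibly approaching zero. Weaker remaining contacts may leave some signal, so I wouldn't predict an exact fold change.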